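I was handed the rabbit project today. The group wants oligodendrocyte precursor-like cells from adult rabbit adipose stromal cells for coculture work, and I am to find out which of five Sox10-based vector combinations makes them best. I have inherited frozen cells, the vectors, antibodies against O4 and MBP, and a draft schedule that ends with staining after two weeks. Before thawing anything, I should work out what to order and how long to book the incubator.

My main worry is that all five combinations contain Sox10. In rat adipose cells, it drives O4 and proliferation by itself while the cells stay flat and unconverted. MBP would not rescue me, because untreated rat cells already have some, along with MOG, CNPase and O1.

I will order an antibody to myelin-associated glycoprotein (MAG), which those starting cells lack and converting cells acquire unusually early. That knowledge comes from one laboratory and another species, so I must establish markers and timing afresh.

I therefore need a pilot with vector-only and Sox10-only wells in the screening medium, plus rabbit brain to check the antibody. Any marker widespread in either control is out. Rat cells need three to four weeks to begin converting, so I will fix at four and six weeks and keep a later plate.

If MAG passes, I will threshold on vector-only wells, scan whole wells and count small, branched, MAG-positive cells. My score will be 100 × that count / intact nuclei, set against Sox10 alone.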